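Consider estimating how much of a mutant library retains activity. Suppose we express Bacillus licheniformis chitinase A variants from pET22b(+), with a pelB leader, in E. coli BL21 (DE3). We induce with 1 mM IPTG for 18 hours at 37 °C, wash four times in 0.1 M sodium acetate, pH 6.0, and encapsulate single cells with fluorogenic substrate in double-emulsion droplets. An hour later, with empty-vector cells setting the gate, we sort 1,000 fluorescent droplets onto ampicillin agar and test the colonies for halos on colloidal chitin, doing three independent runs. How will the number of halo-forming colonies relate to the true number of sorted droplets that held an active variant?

A droplet fluoresces if it contains active enzyme, whereas a colony requires a living cell that still carries the plasmid. Here those conditions can diverge sharply. Full T7 induction for 18 hours at 37 °C, with a large protein being driven through the export machinery, commonly leaves most BL21 (DE3) cells unable to form colonies. Such cells can retain stable chitinase through washing and still light up a droplet. Ampicillin is also destroyed early in the culture, allowing plasmid-free cells to accumulate, while surviving plasmid carriers are enriched for poor expressers that may give no halo.

Incomplete release from the double emulsion would add further losses, although acetate at pH 6.0 should be comparatively mild. Errors in the opposite direction, such as droplets lit by leaked enzyme, add few halos because passenger cells must themselves encode active variants.

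Halo-forming colonies will therefore substantially undercount the sorted droplets that held an active variant, plausibly by tenfold or more as a rough estimate. Repeated runs will reproduce that bias. The active fraction is better estimated from droplet fluorescence corrected for occupancy and a wild-type control. Sorting wild-type cells identically will measure recovery, and variants can be rescued by PCR and retransformation, or by using shorter, cooler induction.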